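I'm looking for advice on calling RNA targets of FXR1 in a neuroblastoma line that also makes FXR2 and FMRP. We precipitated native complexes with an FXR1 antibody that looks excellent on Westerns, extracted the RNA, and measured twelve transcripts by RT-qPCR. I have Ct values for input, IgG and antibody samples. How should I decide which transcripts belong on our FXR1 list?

Establish which proteins brought the RNA down. Your antibody could capture native FXR2 or FMRP despite its clean Western, and their transcripts would also exceed IgG. Blot input, IgG and precipitate selectively for all three proteins. Because these relatives form mixed complexes, you also need identical precipitations, blots and qPCR from FXR1-knockout cells. List transcripts as FXR1-dependent when they and the relatives disappear from the knockout beads but remain in the input. If a transcript persists alongside a relative, leave it unassigned until you have an antibody that passes this test.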